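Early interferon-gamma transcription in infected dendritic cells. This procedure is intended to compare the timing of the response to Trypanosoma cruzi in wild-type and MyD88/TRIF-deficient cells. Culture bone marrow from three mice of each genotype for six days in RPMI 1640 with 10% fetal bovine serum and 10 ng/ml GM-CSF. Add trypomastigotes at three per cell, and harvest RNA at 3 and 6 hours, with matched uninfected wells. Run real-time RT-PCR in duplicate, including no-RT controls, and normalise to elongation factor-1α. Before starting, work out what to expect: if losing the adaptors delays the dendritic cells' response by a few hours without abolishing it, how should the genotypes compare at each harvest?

Let's draw two rising curves, with the knockout shifted a few hours to the right, and ask whether our assay would follow them. Bulk RT-PCR works most simply on a uniform cell population, where the transcript belongs to the cells we think we plated. GM-CSF marrow cultures are mixtures, and interferon-gamma is a modest dendritic cell product, so we should consider whether a few natural killer cells could supply it.

They would have to survive six days and then respond strongly within hours. We provide no IL-2 or IL-15, so they should dwindle while myeloid cells expand. Survivors would also depend largely on cytokines such as IL-12, which the infected cells must first make. A contribution is possible, particularly at 6 hours, but it is unlikely to dominate the early comparison. Proving the cellular source would take depletion or sorting, since CD11c alone cannot settle it.

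The method also assumes that the reference RNA comes only from the host. The parasite has its own elongation factor-1α, but its sequence is divergent enough that mouse-specific primers should ignore it.

So at 3 hours we expect clear induction in wild-type cells and much less in the knockout, perhaps none above uninfected wells. At 6 hours we expect clear knockout induction and a narrower gap. The knockout could match or even exceed wild type if the wild-type response has already peaked, so equality is not required. The signature of delay is an early deficit followed by catching up.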